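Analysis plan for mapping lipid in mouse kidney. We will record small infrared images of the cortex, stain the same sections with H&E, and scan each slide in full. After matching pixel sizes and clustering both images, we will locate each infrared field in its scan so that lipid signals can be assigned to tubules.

The usual choice, maximizing mutual information (MI), can put small fields on empty glass. We will label background in both images and try restricted mutual information, which softly penalizes tissue–background pairings:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

Here b and m are the fractions of pixels that are background in both images and in exactly one. MI includes background, logarithms share one base, and the last term is zero when b = 0. Since the penalty's own benefit is unproven, we will register a few known fields at α = 0 and 0.25, adopting 0.25 if it places them correctly.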